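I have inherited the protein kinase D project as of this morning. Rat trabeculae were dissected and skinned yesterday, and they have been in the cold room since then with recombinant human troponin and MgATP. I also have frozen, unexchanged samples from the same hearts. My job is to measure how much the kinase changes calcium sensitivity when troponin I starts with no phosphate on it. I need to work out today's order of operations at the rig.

The troponin was unphosphorylated when it went in, but I cannot assume it still is. Fresh skinned muscle probably retains kinases that work overnight, even cold and without added cAMP. Dilution predicts (1 − f) × P, with f the fraction replaced and P the original phosphorylation. That would typically be around half a phosphate per troponin I, yet I could be facing nearly one. Since a single phosphate can already lower calcium sensitivity, my kinase might look ineffective.

An inhibitor would remove nothing, so I need lambda phosphatase as the last treatment before the baseline.

1. I will mount an exchanged trabecula and clear its ATP with three changes of rigor buffer (25 mM imidazole, 153 mM potassium propionate, 1.5 mM MgCl₂, 10 mM EGTA and 1 mM DTT).
2. I will make three further changes with EGTA omitted and 1 mM MnCl₂ included, since the enzyme needs free manganese.
3. In that solution, the muscle gets 3,000 units/mL phosphatase for an hour at room temperature.
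4. After three ten-minute rinses in relaxing solution, I will set sarcomere length and take the baseline straight away.
5. Then I can add the kinase and repeat the curve, leaving a companion muscle without kinase for the same time.

The overnight phosphorylation is an inference from limited evidence, so I want my own Phos-tag blot of fresh, exchanged, treated and companion samples. Band intensities give mol Pi/mol as (1P + 2 × 2P)/(0P + 1P + 2P), and my target is under 0.1. I need standards from both species because singly phosphorylated human troponin I runs with the unphosphorylated rat form. The slower human troponin T band will give me f.

I expect the phosphatase itself to raise pCa50 by roughly a tenth of a unit, so each muscle's treated baseline is its reference. Myosin-binding protein C, troponin T and the regulatory light chain lose phosphate too, which means I cannot automatically assign the response to troponin I.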